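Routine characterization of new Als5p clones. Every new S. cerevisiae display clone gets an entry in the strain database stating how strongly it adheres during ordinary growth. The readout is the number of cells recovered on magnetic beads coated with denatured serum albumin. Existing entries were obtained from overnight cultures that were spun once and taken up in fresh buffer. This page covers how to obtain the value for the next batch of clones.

1. Grow clones in synthetic medium containing 50 mM MES, pH 5.5, and assay them without pelleting, washing or vortexing. This matters most, because Als5p responds to force and one spin with resuspension can add half again or more to binding. Older entries may therefore be high.
2. Check density on a throwaway aliquot, so that cells mixed for counting never enter the assay.
3. Swirl minimally and dispense 1 mL slowly, to keep shear low.
4. Add one bead per ten cells and shake at 170 rpm for exactly ten minutes. Longer incubation itself activates cells.
5. Collect the beads, wash once gently, and release cells in 1 M NaOH for twenty minutes. Remove the beads, which scatter light, and convert OD600 using our calibration.
6. Record the never-centrifuged value, using triplicates from at least two cultures. Include spun cells returned to the same medium, because little is known about how the effect varies between strains.
7. Rehearse any required buffer exchange with culture medium, and require agreement with unspun cells. Slower spins and rest periods are unproven remedies.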